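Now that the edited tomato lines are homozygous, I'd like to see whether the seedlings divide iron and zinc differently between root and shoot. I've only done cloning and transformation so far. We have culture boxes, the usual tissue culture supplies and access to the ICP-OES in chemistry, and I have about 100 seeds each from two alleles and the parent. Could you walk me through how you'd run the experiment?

I'd grow them hydroponically in your boxes, which gives clean roots and plenty of tissue. Pilot with a dozen parent seeds, then surface sterilise about 35 per genotype and germinate on damp paper at 25°C.

Transfer matched week-old seedlings to aerated half-strength Hoagland with 25 µM Fe-EDTA, 1 µM zinc and 1 mM MES at pH 5.8. Use six acid-washed, foil-wrapped boxes, each holding three plants per genotype in roughly two litres (use food tubs if yours are small). Grow for two weeks under 16-hour days, changing solution twice weekly.

Pool each genotype within a box as one replicate, separating roots and shoots. Remove surface metals by washing roots for ten minutes in cold 5 mM calcium chloride, five in 10 mM EDTA, then three times in ultrapure water. Some iron will remain, so interpret root values cautiously. Rinse shoots, dry everything at 65°C for three days and weigh.

Have chemistry help you digest 30 to 100 mg in trace-metal nitric acid, including three blanks and a plant reference material. Avoid rubber, which sheds zinc.

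Multiply concentration by dry weight, then compare the fraction of each metal in the shoot, treating box as a block. Trust shifts that both alleles share. If there are none, use your remaining seed to test low iron and low zinc separately.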